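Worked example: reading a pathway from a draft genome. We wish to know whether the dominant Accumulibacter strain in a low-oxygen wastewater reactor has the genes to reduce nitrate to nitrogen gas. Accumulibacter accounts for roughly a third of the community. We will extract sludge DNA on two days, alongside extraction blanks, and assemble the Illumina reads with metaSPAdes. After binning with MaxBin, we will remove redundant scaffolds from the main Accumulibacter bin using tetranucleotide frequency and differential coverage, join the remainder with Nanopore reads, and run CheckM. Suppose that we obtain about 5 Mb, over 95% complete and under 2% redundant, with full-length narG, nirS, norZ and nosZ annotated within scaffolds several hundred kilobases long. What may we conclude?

Let's follow the DNA from sludge to sequence and ask where a false pathway could enter. Lysis favours some cells over others, which can distort our estimate of one third. Beads and pipetting shear DNA, columns lose some, and carried-over sludge polymers can impair library preparation. These cost us yield and read length, but they don't create genes. Buffers, water and tubes can contribute foreign DNA, but the blanks check that, and trace contamination could hardly assemble into long scaffolds at the depth of a dominant organism.

The more serious possibility is that MaxBin has lent our strain genes from neighbouring denitrifiers. CheckM alone wouldn't exclude this, because a stray contig may carry no marker genes. However, misbinning mainly affects short contigs with noisy composition and coverage. Our genes sit within scaffolds several hundred kilobases long. A foreign scaffold that size would have to match Accumulibacter in tetranucleotide frequency and in its high coverage on both days, while adding almost no duplicate markers. That is unlikely.

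Could we instead have stitched together close relatives, or made a false Nanopore join? Some strain variation may be collapsed into the consensus, but to change our answer, a pathway gene would have to belong only to a minority strain or another organism. We would expect a drop in coverage or a lack of spanning reads at that locus, which we can check in the existing data. Nothing given suggests either.

So we may conclude that the dominant Accumulibacter strain has the genes to reduce nitrate to nitrogen gas: narG for nitrate to nitrite, nirS for nitrite to nitric oxide, norZ for nitric oxide to nitrous oxide, and nosZ for the final step. This establishes genetic potential. Whether the strain uses the whole pathway in this reactor is a question for expression and activity measurements.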